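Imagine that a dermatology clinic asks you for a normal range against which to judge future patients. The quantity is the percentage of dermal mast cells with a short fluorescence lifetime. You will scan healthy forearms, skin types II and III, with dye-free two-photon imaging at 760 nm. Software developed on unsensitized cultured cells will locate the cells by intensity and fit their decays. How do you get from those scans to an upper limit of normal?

Before you calculate any percentile, look at the denominator. It includes the long-lifetime cells, and those are the hard ones to see. They are the brighter kind in the cultures, but in living skin the short-lifetime presumed mast cells outshine them about two and a half times. If the software misses some, your upper limit comes out too high. How many actually get missed is not known.

So begin with a few pilot scans. At matched depth and power, plot binned photon counts for each lifetime group, and mark the threshold and background. Every detected cell passes the threshold, of course. You are asking whether the dim group's tail runs right down to it.

If it does, try lowering the threshold, or lengthening exposure after a safety check, with power fixed. These are unproven remedies. Elastin, dendritic cells and dim macrophages could join the denominator and push your limit too low, so examine each addition's size, shape, granularity and lifetime.

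With a clear margin, calculate the range as usual. If the percentages move with the settings, issue it as valid for the stated settings only.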